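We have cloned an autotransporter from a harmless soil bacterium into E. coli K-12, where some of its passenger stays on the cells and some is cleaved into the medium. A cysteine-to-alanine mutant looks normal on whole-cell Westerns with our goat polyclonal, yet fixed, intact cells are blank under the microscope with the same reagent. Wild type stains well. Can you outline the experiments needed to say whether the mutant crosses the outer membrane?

For now, describe it as undetected by this antibody. A single replacement can erase polyclonal staining of an exported, working passenger, probably by changing its fold. Westerns miss the change because they denature the protein. This rests on little direct evidence, so let these tests decide, all in one strain.

1. Since your passenger is shed, filter, precipitate and blot the medium. Correctly cleaved passenger without lysis supports export.
2. Shave unfixed cells with proteinase K, beginning with 20 µg/mL and 10^9 cells/mL at 37°C. Use a time that clears wild-type passenger but leaves a protease-sensitive periplasmic protein. Stop the reaction and blot treated and untreated samples with your goat antibody.
3. Insert triple FLAG far from the cysteine in both versions, check expression, and co-stain for tag and passenger with untagged and export-defective controls.

Release, shaving or surface tag signal shows export, and two agreeing results are best. Conclude that export fails only if all three are negative and the protein becomes digestible upon permeabilization. If the assays conflict, leave the question open.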